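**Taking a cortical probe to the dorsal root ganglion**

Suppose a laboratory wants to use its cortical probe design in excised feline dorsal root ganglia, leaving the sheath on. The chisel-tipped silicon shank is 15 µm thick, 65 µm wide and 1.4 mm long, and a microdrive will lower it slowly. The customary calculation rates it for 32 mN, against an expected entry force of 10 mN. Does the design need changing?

It needs much more stiffness. Such thin shanks often buckle or snap on this sheath despite a severalfold calculated margin, possibly because the tip slides or the tissue moves. In the buckling formula P = π²EI/(KL)², where EI is bending stiffness and L is unsupported length, replace the customary pinned-tip K = 0.7 with the free-tip K = 2. Carrying the same load now takes about eight times the stiffness, or double the thickness. Then add a margin, thickening the shank until P is at least about three times the entry force.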